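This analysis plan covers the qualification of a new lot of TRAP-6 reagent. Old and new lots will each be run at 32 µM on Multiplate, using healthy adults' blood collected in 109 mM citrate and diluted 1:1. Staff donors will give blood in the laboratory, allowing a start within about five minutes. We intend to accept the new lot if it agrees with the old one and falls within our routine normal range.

All qualification runs will start 30 to 120 minutes after the draw, using 154 mM NaCl with 3 mM CaCl₂. Both lots will be run side by side from the same tube, and the elapsed time will be logged.

An immediate start could make a good lot look weak. With calcium diluent, the TRAP response at five minutes is roughly 30% below its value at half an hour. It is even about 20 units below the response with plain saline, although calcium leads by about 20 units from 30 minutes onward. Running the old lot first and the new lot later could also make a timing effect look like a potency difference.

Should a five-minute run be unavoidable, both lots will be tested with plain 154 mM NaCl and judged against a range built for that condition. Hirudin tubes with saline would give higher responses and only a small early dip, but our citrate limits would not apply to them.

We will therefore base acceptance on the rested citrate samples tested with calcium.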